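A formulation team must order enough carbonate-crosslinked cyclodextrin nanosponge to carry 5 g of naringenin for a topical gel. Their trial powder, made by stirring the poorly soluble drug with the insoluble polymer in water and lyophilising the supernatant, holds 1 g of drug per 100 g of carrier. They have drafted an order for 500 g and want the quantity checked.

Undissolved drug apparently cannot enter the network, so aqueous loading can understate capacity.

Why delay the order? Loading from ethanol and recovering the solid might cut the requirement around tenfold, although evidence is limited.

What should they try? If the polymer tolerates absolute ethanol, they should stir 5 mg/mL with completely dissolved drug at 10 mg/mL for 48 hours in darkness, then filter and dry it, treating water and 50% ethanol controls likewise.

How much carrier is needed? After excluding surface crystals, they should divide 5 g by the best assayed drug-to-carrier mass ratio.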